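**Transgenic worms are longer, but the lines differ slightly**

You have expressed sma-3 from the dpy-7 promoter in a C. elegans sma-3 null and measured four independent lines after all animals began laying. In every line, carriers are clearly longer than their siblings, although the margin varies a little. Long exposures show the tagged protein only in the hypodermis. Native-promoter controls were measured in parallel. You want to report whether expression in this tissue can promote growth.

**Diagnosis.** Promoter choice becomes a concern when a Smad driven by dpy-7 or rol-6 leaves the mutant short. These collagen promoters can produce such a negative even while active in the hypodermis. The remedy then is to use elt-3 and to test the failed construct together with pharyngeal expression before dismissing the tissue.

Your construct lengthens the animals in every line, so there is no negative result to explain. Modest variation is normal for extrachromosomal arrays, which differ in copy number and mosaicism.

**Action.** Proceed with the lines you have. This question needs neither a replacement promoter nor co-injections. Work out 100 × (average carrier length / average sibling length − 1) for each line, and present the values with their uncertainty. The dpy-7 promoter performs unevenly across laboratories, so check how complete your rescue is against your own native-promoter controls.

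**Conclusion.** Report that hypodermal SMA-3 can increase body length. This leaves open whether it is normally required there and whether other tissues also contribute.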